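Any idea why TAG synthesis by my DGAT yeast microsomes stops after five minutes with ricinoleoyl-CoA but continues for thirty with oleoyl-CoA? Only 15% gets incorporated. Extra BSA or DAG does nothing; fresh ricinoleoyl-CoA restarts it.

Your ricinoleoyl-CoA is probably being used up by yeast thioesterases. They hydrolyse it several times faster than oleoyl-CoA, and BSA protects oleoyl-CoA but barely protects ricinoleoyl-CoA. Restarting with fresh substrate shows that DGAT is still active, so the missing 85% has likely become free ricinoleic acid.

- To check, incubate both acyl-CoAs with empty-vector microsomes at your working BSA concentration for 0, 2, 5 and 10 minutes. Count the aqueous phase with its protein precipitate, and run TLC with a ricinoleic acid standard, which runs below ordinary fatty acids.
- If free acid accumulates, measure rates within one or two minutes using less protein. For yield, feed substrate in portions or regenerate it with ATP, magnesium, CoA and acyl-CoA synthetase.
- If label stays aqueous, check stock purity, since only part may be usable acyl-CoA.

Scan the whole lane too, as hydroxy-TAGs run low and are easily undercounted.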